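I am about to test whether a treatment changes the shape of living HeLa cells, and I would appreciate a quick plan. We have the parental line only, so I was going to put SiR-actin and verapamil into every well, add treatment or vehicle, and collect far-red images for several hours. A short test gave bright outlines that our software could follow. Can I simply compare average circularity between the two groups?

A quick comparison could credit your treatment with changes caused or amplified by the stain. That mixture can trigger HeLa blebbing in an hour, and SiR-actin alone can yield blebs and actin clumps after six hours at 100 nM. Staining both groups equally does not rule out an interaction.

Replace it with SiR-XActin, whose weaker binding disturbs filaments less. Load 0.5–1 µM about two hours beforehand, leave verapamil out and record with the probe still present. Since the supporting evidence is the developers' own, include probe-free wells for both groups and verify their shapes by transmitted light.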